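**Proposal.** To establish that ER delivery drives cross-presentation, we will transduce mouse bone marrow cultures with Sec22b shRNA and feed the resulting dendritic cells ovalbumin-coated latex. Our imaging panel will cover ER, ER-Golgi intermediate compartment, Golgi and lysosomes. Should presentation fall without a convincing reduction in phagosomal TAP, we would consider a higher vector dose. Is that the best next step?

**Review.** The design lets the loss of a whole protein stand for the loss of one pathway. Where pathways share equipment, this credits the chosen one with the others' work. The YAP mutation S94A, intended to disrupt binding to its partner TEAD, also weakens association with SRF, and so makes some responses look TEAD-dependent when they aren't. A higher dose could likewise deepen two defects at once, finally lowering TAP and seeming to confirm an ER mechanism that explains only part of the phenotype.

Your panel omits a known candidate. The hairpin can leave ER and lysosome markers intact while almost eliminating IRAP/syntaxin 6 storage endosomes. Without IRAP, phagosomes mature faster and cross-presentation suffers even though ER proteins still arrive. That resembles your contingency, although IRAP loss hasn't been shown to cause the knockdown's defects.

Keep the present dose and exploit its unevenness: plot IRAP and syntaxin 6 intensity against Sec22b for every imaged cell. If both decline with Sec22b, pulse with beads for 20 minutes, chase for zero or 40, and measure LAMP1, Rab7 and remaining ovalbumin on isolated phagosomes, ideally alongside IRAP-knockout cells.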